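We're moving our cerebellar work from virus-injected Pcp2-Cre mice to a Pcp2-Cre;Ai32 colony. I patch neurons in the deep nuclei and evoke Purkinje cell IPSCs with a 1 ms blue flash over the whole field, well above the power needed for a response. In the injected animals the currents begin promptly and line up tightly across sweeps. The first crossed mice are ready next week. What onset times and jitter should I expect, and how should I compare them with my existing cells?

Expect the sweeps to line up about as tightly as before, with the whole bundle possibly shifted to the right. Ai32 probably supplies less opsin, which postpones the axonal spike. Well above threshold, that postponement should be much the same every time, so there is no reason to budget for proportionally more jitter. In symbols, SD(L + c) = SD(L), where L is latency and c is the added delay.

Keep your power, pulse interval, temperature and drugs unchanged. Score light-to-current onset sweep by sweep, without averaging traces, and confirm that it isn't drifting. Take the mean and standard deviation within each neuron. Use the first few neurons to size c, then run one Mann–Whitney test on the means and another on the standard deviations, with confidence intervals.

Keep old and new latencies apart, and don't reject a new cell for missing a latency cutoff based on virus.

I'm extrapolating from striatal synapses, so verify this in yours. Should onsets scatter or responses fail, step through light intensities to see whether stimulation is marginal.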